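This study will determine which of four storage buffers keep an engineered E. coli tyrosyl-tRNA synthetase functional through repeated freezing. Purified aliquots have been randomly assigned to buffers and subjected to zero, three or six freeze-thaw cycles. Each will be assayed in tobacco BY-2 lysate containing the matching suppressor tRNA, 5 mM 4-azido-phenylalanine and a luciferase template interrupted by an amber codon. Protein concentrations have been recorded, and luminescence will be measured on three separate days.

The primary outcome will be the increase in light output over a reaction from which only the synthetase is withheld. Dependence on the analogue will not count as retained activity. BY-2 lysate can support suppression with this azide and tRNA unaided, probably through host synthetases, so an aliquot destroyed by freezing could satisfy that criterion.

Every plate will carry complete reactions (C), reactions receiving the corresponding storage buffer in place of enzyme (H), uninterrupted luciferase (R), analogue-free reactions and template-free blanks. After blank subtraction, we will calculate (C − H)/R. An aliquot will be classed as functional only when this gain is consistently positive across days and larger than replicate scatter. The gain will not be interpreted as a catalytic rate, because both routes share tRNA and ribosomes.

If C and H are both near R, buffer comparisons will be postponed until an enzyme titration, including zero, separates them at reduced analogue or tRNA. Because host charging is poorly characterized, H will be measured afresh for every lysate lot.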